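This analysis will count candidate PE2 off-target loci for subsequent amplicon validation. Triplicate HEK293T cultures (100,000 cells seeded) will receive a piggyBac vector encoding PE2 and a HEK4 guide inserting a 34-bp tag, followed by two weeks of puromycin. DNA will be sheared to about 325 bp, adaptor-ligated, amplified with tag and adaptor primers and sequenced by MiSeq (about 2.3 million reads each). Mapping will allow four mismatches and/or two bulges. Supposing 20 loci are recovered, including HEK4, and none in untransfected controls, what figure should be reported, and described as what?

I'll start with what tag-and-adaptor PCR relies on. In its usual use for mapping nuclease breaks, a tag in the genome marks a place where the enzyme acted. PE2 writes its tag by reverse transcription at a nick, which provides an equally usable primer site. But here the tag also sits in every integrated guide cassette, so could I be counting piggyBac insertions? With fragments of about 325 bp, those tags will mostly be flanked by vector sequence. Any fragment reaching the genome would also need a HEK4-like sequence beside it to pass the filter. I expect the cassette to waste reads and create few, if any, false loci, although untransfected controls cannot test that.

That makes me wonder whether 2.3 million reads is enough. If I assume roughly ten vector copies per cell, a locus tagged in one cell per thousand contributes about one in ten thousand tagged molecules, or around 200 reads. Even one tagged in one cell per ten thousand gives about 20. A microgram of DNA represents only around 100,000 cells, so that rarer locus is already down to about ten starting molecules before library losses. Usable depth would have to be about tenfold worse to lose such sites, and more sequencing would probably mostly add duplicates.

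I also have to allow that writing a 34-bp tag is not identical to making a shorter edit. That affects which sites will validate, which is what the amplicon step is for, but it does not alter the number nominated.

I would subtract the intended HEK4 site and report 19 candidate PE2 off-target loci, plus the on-target locus, with none recovered in untransfected controls. I would describe them as nominated by tag insertion in HEK293T cells after two weeks of selection, allowing four mismatches and/or two bulges, and awaiting amplicon validation.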